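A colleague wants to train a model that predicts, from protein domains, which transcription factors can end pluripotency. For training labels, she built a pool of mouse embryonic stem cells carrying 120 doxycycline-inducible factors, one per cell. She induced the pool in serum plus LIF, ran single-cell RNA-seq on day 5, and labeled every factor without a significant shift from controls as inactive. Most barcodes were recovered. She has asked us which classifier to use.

The labels need repair before any classifier is fitted. Potent factors change the transcriptome within 12–24 hours, even with LIF present. Their cells then divide less and die more while undifferentiated neighbors multiply. By day 5, some of the best positive examples may have too few cells to reach significance, so the model would learn that they are inactive. Recovering a barcode does not mean that enough cells remain to test it.

She should induce a fresh aliquot and harvest at about 24 hours. After removing the screened factors' own genes, she should compute about 50 principal components and measure each cell's distance from the control centroid. She can standardize these distances using the controls' mean and SD, then compare each factor with controls by Mann–Whitney test at adjusted P < 0.01.

A second harvest near 72 hours can add slower factors, but early positives should keep their labels. Factors with very few cells should be marked unresolved and retested individually. Then she can compare classifiers.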